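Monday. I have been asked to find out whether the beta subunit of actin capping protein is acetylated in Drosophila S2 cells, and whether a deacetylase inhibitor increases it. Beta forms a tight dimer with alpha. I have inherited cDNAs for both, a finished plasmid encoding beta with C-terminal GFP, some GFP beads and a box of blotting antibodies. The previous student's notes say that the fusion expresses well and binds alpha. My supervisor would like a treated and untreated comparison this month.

The finished plasmid is tempting, but what would I make of two blank lanes? Either beta isn't detectably acetylated, or the GFP has prevented it. Binding to alpha doesn't distinguish those. Yeast Shs1 can join its complex with GFP on its tail and still lack much of its acetyl signal.

Could I swap in HA? Even 3 kDa seems enough to disturb Shs1. I can't argue that the likely lysines are far from the end, either, since a tail can be required for modification elsewhere.

So beta stays untagged, and the GFP goes on alpha. If I only manage one kind of preparation, it will be that one.

First I'll check that tagged alpha brings down plenty of endogenous beta. The fusion should run well above it, but free GFP from breakdown could run nearby, so I need to see the separation on a real gel. I'll send the presumed beta band for mass spectrometry to confirm it.

Then I'll treat cells with inhibitor or vehicle, lyse them natively and use washes that keep the dimer together. Each eluate gets divided three ways, for a silver stain and for blots with two independent acetyl-lysine antibodies, since either might miss sites the other sees. My readout is the acetyl signal in native beta divided by the beta recovered, with neither measurement saturated. Otherwise a better pulldown could pass for a drug effect. If tagged alpha is blank, I won't call it unacetylated.

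I shouldn't oversell this worry. It comes from one yeast protein and blots that weren't quantified, and beta may not mind a tag. Before anyone uses the inherited plasmid for lysine mutants, I'll compare its ratio with native beta's. Tagging alpha might also matter, so a pulldown with an antibody against native beta would be a useful cross-check. I'll order the alpha cloning primers today.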